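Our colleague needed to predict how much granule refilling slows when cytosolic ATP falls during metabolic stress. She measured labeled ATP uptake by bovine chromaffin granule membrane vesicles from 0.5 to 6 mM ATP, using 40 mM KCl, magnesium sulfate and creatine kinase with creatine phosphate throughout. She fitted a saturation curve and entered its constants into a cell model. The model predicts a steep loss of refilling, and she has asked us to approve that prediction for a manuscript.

The prediction should wait, because the fitted constants describe her particular buffer. The chloride concentration giving maximal uptake decreases as ATP decreases. At 40 mM chloride, she is probably above the optimum throughout, and each reduction in ATP takes her further into inhibition. Her model treats all of this as substrate dependence and carries it into cells whose chloride may differ.

I recommend rebuilding the input as follows.

1. Replace magnesium sulfate with magnesium acetate, starting from 5 mM at 1 mM ATP, and audit the remaining anions. Sulfate or phosphate at about 3 mM removes half the activity. Keep the present regenerating system, since the phosphoenolpyruvate used with pyruvate kinase inhibits at micromolar levels.
2. Cross each ATP concentration with 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, balanced with gluconate. Add 40 mM to connect with her earlier work.
3. Subtract matched concanamycin blanks so that only pump-dependent uptake enters the model.
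4. Locate each maximum and fit optimal chloride = a + b × [ATP]. Use this to retune future assays, without extending it beyond the ATP levels tested.
5. Record oxonol V responses in parallel. High chloride can extinguish uptake while sparing most of the potential signal, and ammonium or nigericin does not bring uptake back. The model should therefore not represent this inhibition as lost voltage.
6. Confirm that uptake persists in chloride-free potassium acetate with nigericin, so that the model does not make chloride obligatory.
7. Rerun the prediction using rates interpolated from the full ATP and chloride grid, over the plausible range of cytosolic chloride. Peak rates alone would also mislead, because cells need not sit at the optimum.

The manuscript should acknowledge that the shift has no established mechanism and that free magnesium may contribute. A steep loss of refilling may still emerge, but she must state the chloride conditions under which it holds.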